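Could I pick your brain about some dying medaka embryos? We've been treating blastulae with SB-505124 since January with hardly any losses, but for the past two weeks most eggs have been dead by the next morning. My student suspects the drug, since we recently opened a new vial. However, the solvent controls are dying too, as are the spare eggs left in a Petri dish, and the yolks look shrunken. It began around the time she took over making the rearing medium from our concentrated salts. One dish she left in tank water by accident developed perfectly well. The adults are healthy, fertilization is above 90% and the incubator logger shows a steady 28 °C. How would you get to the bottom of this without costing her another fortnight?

The rearing medium is almost certainly the problem, most likely because it's too salty. Shrunken yolks suggest water loss, untreated eggs are dying too, and the tank water dish survived. The new vial can't explain that pattern.

You can settle it overnight:

- Compare the conductivity of her medium with an old or independently made batch today. A missed dilution will be obvious.
- Have her walk you through making it, checking the stock strength, volumes and water source. Mistaking a 100x stock for 10x is easy, particularly if the recipe is vague.
- Split one collection among her medium, medium you dilute from the same concentrate, medium made from fresh salts and filtered tank water, with 15 to 20 eggs each.

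If only hers kills, it's the preparation. If both batches from the concentrate kill, replace the concentrate. If only tank water works, check the purified water, the written recipe and the bottles for detergent or bleach.

Meanwhile, she can keep going in medium borrowed from another lab or in filtered tank water, with matched solvent controls. Remake any drug dilutions prepared in the suspect medium, and set aside the past fortnight's results. Once you have the answer, write the exact volumes and expected conductivity on the bottle, and tell her that her accidental dish was the most useful control of the lot.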